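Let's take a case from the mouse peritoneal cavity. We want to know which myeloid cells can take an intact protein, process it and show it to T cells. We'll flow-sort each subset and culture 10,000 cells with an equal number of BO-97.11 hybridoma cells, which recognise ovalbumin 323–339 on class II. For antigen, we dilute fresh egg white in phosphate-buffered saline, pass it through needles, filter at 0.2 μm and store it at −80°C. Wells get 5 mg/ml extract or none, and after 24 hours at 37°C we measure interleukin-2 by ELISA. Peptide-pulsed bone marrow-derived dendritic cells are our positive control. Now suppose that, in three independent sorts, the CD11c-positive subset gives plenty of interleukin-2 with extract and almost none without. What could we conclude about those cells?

A hybridoma like BO-97.11 responds to its peptide bound to class II and needs little costimulation, so its interleukin-2 is a fairly direct report of what the presenting cell displays. To produce that peptide from whole ovalbumin, a cell has to take the protein in, cut it up in endosomes and carry the loaded class II to its surface.

We might wonder whether the extract offers a shortcut, since ready-made fragments could bind surface class II directly. For that to explain a strong response, the ovalbumin would have to be appreciably degraded, with the right stretch released, and our preparation gives it little opportunity. Ovalbumin in fresh egg white is intact, its native fold resists proteolysis, and it is surrounded by protease inhibitors such as ovomucoid, ovoinhibitor and cystatin. Passing it through needles breaks up the viscous gel without cutting peptide bonds, filtration removes microbes that might digest it, and storage at −80°C keeps it as it was. We can reasonably treat the extract as intact protein.

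The nearly silent wells without extract tell us that the response depends on antigen, and three independent sorts tell us that it is reproducible. We can therefore conclude that the CD11c-positive peritoneal subset takes up ovalbumin, processes it and presents the 323–339 epitope on class II to T cells. These cells have the ability we set out to find.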